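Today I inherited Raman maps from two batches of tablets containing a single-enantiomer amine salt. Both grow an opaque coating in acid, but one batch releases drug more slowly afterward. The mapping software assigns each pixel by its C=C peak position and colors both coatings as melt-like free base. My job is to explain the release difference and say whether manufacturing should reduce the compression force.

One peak position can belong to both a melt and a crystal form absent from the reference library. These identical colors therefore leave open whether one coating has crystallized, which could itself slow release. I can't blame compression yet.

What I need most is a map of order over time. I'll examine fresh, wet tablet surfaces, coatings and surrounding liquid from both batches, before and after their release curves diverge, while tracking pH. Since the drug is enantiopure, second harmonic imaging suits its crystals. I'll verify a narrow signal at half the laser wavelength, turn the polarization to reveal dark crystals, and overlay Raman maps so that undissolved salt isn't counted as precipitate.

I'll also reopen the full spectra and look for shoulders or shifts, especially at 2850–3100 cm⁻¹. Suspect material needs powder diffraction, allowing for changes on drying, and several tablets per batch because forms can vary between runs.

If the slow batch consistently develops order earlier, I'll pursue crystallization. If both coatings match the melt throughout and show no order, I'll move on to compression.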